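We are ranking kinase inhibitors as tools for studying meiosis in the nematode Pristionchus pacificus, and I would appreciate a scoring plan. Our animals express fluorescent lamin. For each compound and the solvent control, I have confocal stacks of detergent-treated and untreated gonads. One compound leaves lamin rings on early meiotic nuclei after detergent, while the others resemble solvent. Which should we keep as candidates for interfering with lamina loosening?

Keep them all until you have measured where lamin sits in the untreated gonads. A partly inhibited kinase may leave enough phosphorylation for detergent to strip lamin, yet too little for its normal relocation to the nuclear interior.

1. Select mitotic and early meiotic nuclei in each gonad that received no detergent.
2. Use one equatorial slice per nucleus, checking that interior signal exceeds background. A projection would blend interior and rim.
3. Subtract background from the mean rim and interior intensities, then divide rim by interior.
4. Divide the early meiotic average by the mitotic average to obtain one score per gonad.
5. Compare each compound's scores with solvent, setting gonad numbers from pilot variability.

A score rising toward 1 together with detergent resistance suggests strong impairment. The same rise with ordinary extraction suggests a partial effect, so retain that compound too. If neither changes, record no detectable effect at that dose.

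Support comes from only a few C. elegans mutants. Verify that your solvent controls score below 1 before ranking anything.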